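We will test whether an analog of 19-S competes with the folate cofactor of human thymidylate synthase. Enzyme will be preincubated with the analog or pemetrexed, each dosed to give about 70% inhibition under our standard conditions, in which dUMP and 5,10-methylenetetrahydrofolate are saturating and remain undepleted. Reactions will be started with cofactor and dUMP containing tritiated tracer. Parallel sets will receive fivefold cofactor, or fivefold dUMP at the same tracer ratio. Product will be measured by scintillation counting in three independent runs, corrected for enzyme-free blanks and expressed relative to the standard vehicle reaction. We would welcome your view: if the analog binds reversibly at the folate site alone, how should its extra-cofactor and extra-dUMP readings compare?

I notice that every reading is divided by the standard vehicle reaction, so I should ask whether extra cofactor or dUMP would raise conversion without any drug. Both are already saturating and undepleted. If I take that to mean roughly ten times Km, a fivefold increase adds only about 8% to the rate, moving a reading of 30% to about 32%. Mimicking real displacement would require the uninhibited rate to roughly double, which saturation rules out.

Next I wonder whether the counts mean the same thing in each set. Keeping the tracer ratio fixed preserves specific activity, so counts per mole of product are unchanged. The extra-dUMP tubes do contain five times the radioactivity, and their background will rise accordingly. That cancels provided their enzyme-free blanks contain the same mixture, which is how I'd read your plan.

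Can extra cofactor still relieve inhibition when it is already saturating? It can, because a competitor raises the apparent Km, and you have dosed enough to make the cofactor limiting again. At 70% inhibition, the inhibitor-bound and productive enzyme stand at about 70 to 30. Fivefold cofactor shifts that to 70 to 150, giving about 68% activity. Extra dUMP has no such leverage. It binds first and helps form the folate site, but it is already saturating, so more should neither displace the analog nor appreciably strengthen its binding.

If the analog binds reversibly at the folate site alone and equilibrates within the assay, I expect the extra-cofactor reading to rise from about 30% to roughly 65–70% of standard vehicle, while the extra-dUMP reading stays near 30%. Pemetrexed should show the same pattern. That result would support competition with the cofactor, and your normalization is adequate to show it.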